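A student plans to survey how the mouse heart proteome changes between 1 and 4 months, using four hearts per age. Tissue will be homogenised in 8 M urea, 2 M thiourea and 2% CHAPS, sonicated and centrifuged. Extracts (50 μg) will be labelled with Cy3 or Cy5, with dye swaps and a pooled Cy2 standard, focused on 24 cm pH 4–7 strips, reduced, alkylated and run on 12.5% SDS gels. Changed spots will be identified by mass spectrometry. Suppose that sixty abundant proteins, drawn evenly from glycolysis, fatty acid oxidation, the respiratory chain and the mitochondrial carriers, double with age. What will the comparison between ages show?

Let's start with what these gels need from a protein: it must stay soluble without SDS during focusing and have an isoelectric point between 4 and 7. That suits many cytosolic proteins, but heart is packed with mitochondria, whose proteins are often basic, hydrophobic or both.

We would need only a few scattered losses for the overall picture to survive, so let's go through our four groups. The carriers, including the ADP/ATP and phosphate carriers, have six membrane helices and isoelectric points mostly above 9, so we lose essentially all of them. In glycolysis, GAPDH, aldolase and phosphoglycerate kinase are too basic, although enolase should appear. In fatty acid oxidation, we lose both trifunctional protein subunits and the thiolases, while keeping some acyl-CoA dehydrogenases. From the respiratory chain, we keep acidic, hydrophilic subunits such as NDUFS1, SDHA and core protein 1, but miss the membrane cores and many small or basic subunits. These losses are large and depend on pathway, and dye swaps and the Cy2 standard cannot recover an absent spot.

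We should therefore expect only a minority of the sixty, roughly fifteen to twenty-five, to show up as increased, some as several spots. Their rise will be twofold or somewhat less, because equal protein loading discounts any increase in abundant proteins. The result will look like selective remodelling of some respiratory subunits and soluble enzymes, with no sign of the carriers, although all four groups doubled alike. For a representative survey, we should use SDS extraction, digestion and quantitative LC-MS/MS. Basic strips would recover some enzymes but few carriers.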